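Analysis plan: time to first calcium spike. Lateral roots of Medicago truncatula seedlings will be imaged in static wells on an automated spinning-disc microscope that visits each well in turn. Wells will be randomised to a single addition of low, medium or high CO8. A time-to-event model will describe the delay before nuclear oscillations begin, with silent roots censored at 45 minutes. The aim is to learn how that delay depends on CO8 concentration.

Concentration will enter the model as a starting dose. Whatever microscope is used, these roots deplete CO8 by around half within 10 minutes, so a late responder has not spent its wait at the assigned concentration. We will apply no numerical correction, as fragments with at least four sugar units retain activity.

Each dose will be split between two arms. One will receive 1 mM acetazolamide from 30 minutes before CO8 addition until imaging ends. The other will receive 0.1% DMSO over the same period, with solvent equal in all wells. The model will include dose, arm and their interaction, and arms will not be pooled.

Acetazolamide partly prevents the loss, brings oscillations forward and increases calcium sensitivity to CO8, without causing spikes on its own. Whether the faster onset comes from spared CO8 or from a more responsive root remains open, so the difference between arms will be described as an effect of the drug.

For every dose, we will report the onset curve with acetazolamide together with the solvent curve.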